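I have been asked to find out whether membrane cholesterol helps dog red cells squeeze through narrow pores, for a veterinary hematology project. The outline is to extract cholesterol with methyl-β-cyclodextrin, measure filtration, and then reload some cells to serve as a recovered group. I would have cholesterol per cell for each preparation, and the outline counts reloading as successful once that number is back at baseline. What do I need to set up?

The definition of success needs changing first. In human red cells, add-back can return all the cholesterol while the cholesterol-enriched domains at the rim stay missing and the cells filter about as badly as depleted ones. I don't know that dog cells behave alike, but I can't call them recovered from content alone.

So I need both cholesterol and filtration readings on every preparation. I'll get freshly drawn blood and divide each dog's sample four ways: untreated, depleted, reloaded, and exposed to a cyclodextrin–cholesterol mixture that leaves content unchanged. Poor filtration in that last tube would send me back to my reagent and handling.

Suppose that tube is fine, and the reloaded cells have normal cholesterol but still filter badly. I mustn't write that cholesterol is irrelevant, because I may not have restored its distribution. I'd report recovery of content only. My first attempt at a fix would be another reloading dose or time, with live imaging to count rim and central domains separately.

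I'll rewrite the outline so that "recovered" requires both content and filterability to match the same dog's untreated cells.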